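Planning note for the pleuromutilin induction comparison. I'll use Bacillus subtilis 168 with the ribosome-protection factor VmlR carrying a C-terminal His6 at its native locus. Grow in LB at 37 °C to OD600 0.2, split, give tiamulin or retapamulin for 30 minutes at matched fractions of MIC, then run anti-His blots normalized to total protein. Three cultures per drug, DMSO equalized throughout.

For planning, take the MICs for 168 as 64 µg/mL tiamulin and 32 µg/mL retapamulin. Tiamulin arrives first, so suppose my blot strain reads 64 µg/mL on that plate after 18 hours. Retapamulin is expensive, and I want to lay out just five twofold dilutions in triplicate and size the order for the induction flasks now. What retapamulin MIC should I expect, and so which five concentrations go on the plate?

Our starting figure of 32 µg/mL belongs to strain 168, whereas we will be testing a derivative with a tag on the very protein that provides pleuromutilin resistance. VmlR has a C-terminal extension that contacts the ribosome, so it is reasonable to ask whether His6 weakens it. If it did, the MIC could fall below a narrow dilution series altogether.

With only five concentrations, in which direction can we least afford to be wrong? A tag is much more likely to reduce protection than to improve it. The tiamulin reading is reassuring, but we have no measurement of this strain on retapamulin, and wells at 64 and 128 would spend most of our drug above even the parent's MIC. That favours making 32 our top concentration.

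This argument tells us where to hedge, but it does not predict a drop. For that we rely on what limited experimental evidence shows, since the drugs' similarity would suggest none. The His6 strain can keep full tiamulin resistance yet lose about three dilutions against retapamulin. The selectivity is unexplained, and we should not treat it as a rule for other tags.

We should expect roughly 4 µg/mL and plate 2, 4, 8, 16 and 32 µg/mL. If even the lowest well is clear, we must extend downward before choosing doses, which will be fractions of the tagged strain's own MIC.

Triplicate 200 µL wells take about 0.04 mg. Assuming each of three cultures supplies 10 mL flasks at one eighth, one quarter and one half MIC, induction takes about 0.1 mg, or 0.84 mg should the MIC reach 32. We can order 2 mg.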